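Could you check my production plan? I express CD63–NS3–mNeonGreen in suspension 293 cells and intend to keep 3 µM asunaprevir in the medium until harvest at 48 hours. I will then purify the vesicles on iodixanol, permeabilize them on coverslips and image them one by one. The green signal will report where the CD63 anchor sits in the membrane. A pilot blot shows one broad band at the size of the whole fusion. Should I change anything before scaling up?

Keep the asunaprevir. The drug causes trouble when you need soluble cargo inside vesicles, because fusion loaded under inhibition stays almost entirely tethered after purification, even with warming. Such vesicles should be made without it. Your fluorescent protein, however, has to mark the anchor, so lasting attachment is what you want. Any cleaved label could leak away during permeabilization. Maintain 3 µM through the 48 hours, isolate at 4°C, and blot each batch for mNeonGreen to confirm that nearly all of it runs as fusion. Then image as planned.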